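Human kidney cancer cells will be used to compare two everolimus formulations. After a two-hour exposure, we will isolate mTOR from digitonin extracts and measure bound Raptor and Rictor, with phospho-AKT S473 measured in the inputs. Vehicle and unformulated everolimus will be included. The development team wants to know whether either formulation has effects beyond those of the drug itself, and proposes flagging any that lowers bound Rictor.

Rictor is being measured after extraction and capture, where everolimus itself can reduce both partners while leaving phospho-AKT intact. Its selectivity in signaling therefore cannot justify the proposed flag.

For each partner, we will divide the partner-to-mTOR ratio by the matched vehicle ratio in at least four independent experiments. Formulations will be judged against unformulated everolimus at the same dose, with AKT phosphorylation assessed separately. The supporting evidence comes mainly from mouse fibroblasts, so the unformulated arm will establish whether, and how far, Rictor recovery falls in these cells.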